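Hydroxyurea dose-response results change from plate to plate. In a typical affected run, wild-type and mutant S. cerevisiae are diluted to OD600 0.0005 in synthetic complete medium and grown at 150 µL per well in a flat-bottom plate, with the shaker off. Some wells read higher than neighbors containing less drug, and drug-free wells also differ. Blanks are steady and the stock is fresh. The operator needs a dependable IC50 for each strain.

The telling detail is the very dilute inoculum in motionless wells. Yeast multiply where they settle, so at 0.0005 they tend to form discrete microcolonies. The optics sample a limited area, making each reading depend on the local colony pattern. This affects drug-free wells too, and can far exceed the variation expected from cell counts.

1. **Confirm the cause.** Check day-old well bottoms, with and without drug, before suspecting evaporation or dispensing. Dots indicate too few cells. Central or edge mounds indicate too little liquid or too many reads. Empty centers mean that mixing should be gentler and more thorough.

2. **Seed enough cells for a lawn.** This is the main repair. Use log-phase cultures at a final OD600 near 0.01 on a benchtop spectrophotometer, and increase the volume to 200 µL.

3. **Verify it locally.** These values are not universal thresholds. Run several densities in at least quadruplicate, and accept the lowest showing both uninterrupted coverage and overlaid traces.

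4. **Rebuild the series.** Use ten twofold steps descending from twice the agar concentration, and include drug-free wells. Add 100 µL of cells at twice their final density to 100 µL of drug at twice its final concentration. Pipette gently three to six times.

5. **Keep the shaker off.** Simple agitation can create clumps. Measure at intervals of 15–30 minutes.

6. **Use one time point.** Choose the moment when drug-free wild type exits exponential growth, commonly 16–20 hours in. Express each OD relative to that strain's drug-free control. Avoid fitting rates, which heavily inhibited wells cannot supply.

7. **Fit the response.** Use y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where y is relative OD, x is log10 concentration, H is the slope, and top and bottom are the plateaus.

Slight resistance can escape a one-day assay. If the phenotype might depend on oxygen, confirm it in a shaken flask.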